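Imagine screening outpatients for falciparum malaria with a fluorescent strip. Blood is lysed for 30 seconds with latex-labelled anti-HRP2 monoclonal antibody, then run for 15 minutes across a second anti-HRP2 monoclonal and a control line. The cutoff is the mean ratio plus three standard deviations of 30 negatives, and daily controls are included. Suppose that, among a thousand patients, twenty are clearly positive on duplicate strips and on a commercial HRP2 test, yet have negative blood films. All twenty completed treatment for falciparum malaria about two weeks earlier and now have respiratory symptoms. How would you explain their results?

Let's follow an HRP2 molecule. It is made by a parasite and exported into the red cell. Treatment kills the parasite within days, but the spleen can pluck out the remains and return the cell to circulation with HRP2 still aboard. Two weeks later, we lyse that cell, and the protein binds the latex antibody and is captured at the test line. Nothing in those 15 minutes requires a living parasite.

Could we instead be seeing cutoff noise or antibody interference associated with the respiratory illness? Noise would give borderline, poorly repeatable results, and interference would have to fool two assays specifically in recently treated patients. Neither fits well.

Could live parasites remain below the film's detection limit? That is possible in an individual, but we don't need twenty treatment failures to explain something common after a cure.

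So we are most likely detecting real, persistent HRP2 from the treated infection, which can last for weeks. The strips are right about antigen but do not establish active malaria. We should investigate the respiratory symptoms separately and not retreat on these results alone, repeating films, with pLDH testing or PCR if needed, when fever persists or a patient worsens.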